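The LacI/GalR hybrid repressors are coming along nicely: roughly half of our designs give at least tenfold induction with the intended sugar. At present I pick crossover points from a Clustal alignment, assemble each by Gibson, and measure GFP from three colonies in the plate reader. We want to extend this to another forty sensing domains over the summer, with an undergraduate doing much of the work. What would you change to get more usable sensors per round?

I'd build three crossover variants per sensing domain in parallel. A 50% hit rate is already good, and shifting the join by a few residues can rescue a failure, because the hinge and the top of the sensing domain must pack together to transmit the signal.

Keep one DNA-binding domain, hinge and operator throughout. Align your existing successes and failures against a broad family alignment, checked with AlphaFold dimer models, since Clustal is least reliable around variable linkers. Use your most successful junction as the default, plus one about two to four residues to either side, moving the cut in both parents together to preserve spacing. Favour donors with known ligands, and check that your host imports each sugar without rapidly consuming it. Some repressors sense a phosphorylated or otherwise processed form, so even a perfect chimera can look dead.

For the undergraduate, I'd switch to Golden Gate with synthesised, codon-optimised domains and a backbone carrying a visible dropout marker. Junction variants can come from primers, and 120 constructs fit in two plates. Gibson is fine to keep if it already works nearly every time. Pilot eight domains first, including two known successes.

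Screen two colonies each with no sugar and a high dose, typically 1 to 10 mM, in defined glycerol medium. Put a working sensor, a repressor-free reporter and nonfluorescent cells on every plate, and test each sugar on the repressor-free reporter too. Sequence the hits, then run eight-point dose responses in triplicate and check cross-reactivity.

Record GFP per OD in both states, because fold induction hides what needs fixing. Constructs that are always bright need more repressor or another junction. Those that are always dark need less repressor or better inducer delivery, then another junction. Trying three ribosome binding site strengths is a cheap rescue for near misses. Save error-prone PCR with alternating on and off sorting for the stubborn domains you particularly want.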